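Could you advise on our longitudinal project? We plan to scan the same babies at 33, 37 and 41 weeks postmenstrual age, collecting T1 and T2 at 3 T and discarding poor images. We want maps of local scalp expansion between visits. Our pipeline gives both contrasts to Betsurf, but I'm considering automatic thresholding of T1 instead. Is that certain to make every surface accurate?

No, but it is the right starting point. Your present pipeline can produce large local errors against T1 tracings despite a respectable mean, and those could masquerade as growth. Thresholding can leave about a third of the worst error of even T1-only fitting, though that still exceeds disagreement between raters.

At every visit, select the cutoff maximising w0 × w1 × (m0 − m1)², with w the voxel fractions and m the mean intensities below and above it. Overlay a T1-only fit and inspect any disagreements. Then build your growth maps from the checked thresholded surfaces.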